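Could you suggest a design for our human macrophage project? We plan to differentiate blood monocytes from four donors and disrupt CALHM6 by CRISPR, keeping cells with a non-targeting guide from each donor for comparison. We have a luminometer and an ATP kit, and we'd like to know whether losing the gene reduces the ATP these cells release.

Build your pilot around three hours of ATP accumulation during stimulation. This reveals CALHM6-dependent release in mouse bone marrow-derived macrophages, whereas brief calcium removal, the familiar CALHM1 trigger, reveals none. Nobody has established why, and whether the long assay transfers to human cells is open.

Keep resting edited and control cells in their calcium-containing medium. Add 50 µg/ml poly(I:C), 100 ng/ml LPS and 1 mM ARL 67156 together, the last to inhibit ATP breakdown. Give parallel wells of both populations only the inhibitor. Leave the medium on throughout, then read it by luciferase against nanomolar standards in matching medium.

For each donor, subtract the edited cells' rise on stimulation from the control cells' rise. Compare LDH too, because unequal lysis mimics release, although matching values exclude only gross differences.

You can run chelation alongside, but trust it only if it separates the two populations. If neither assay does, check CALHM6 expression and recovery of spiked ATP before interpreting anything. Commit the remaining donors once the pilot distinguishes edited cells from controls.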